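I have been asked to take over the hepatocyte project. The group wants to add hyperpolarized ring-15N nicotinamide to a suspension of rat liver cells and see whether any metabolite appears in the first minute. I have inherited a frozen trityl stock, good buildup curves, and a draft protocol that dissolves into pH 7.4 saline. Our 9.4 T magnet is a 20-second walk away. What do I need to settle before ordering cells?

The cells need neutral pH, but the walk must happen at pH 12–13. In neutral solution this nitrogen has a low-field T1 of perhaps 2.5 s, so exp(−20/2.5) leaves me less than a thousandth of the polarization. The ring pKa of 3.35 is misleading, because the lifetime keeps improving many units above it. Proton exchange is the likely explanation, though unproven.

I won't order D2O, which cannot save a neutral transfer and tends to lower both T1 and polarization in base. With alkaline water I shouldn't need a carrying magnet or protective additive either.

My steps will be these.

1. I will make 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH in ordinary water, adjusted to pH 13. None goes into the stock, where it would hydrolyze nicotinamide to nicotinate. Seconds of exposure during transfer convert very little.
2. I will confirm that the dissolved sample itself reaches pH 12–13.
3. My first shot will have no cells and no acid. I expect a peak near 300 ppm with a T1 around half a minute, after applying 1/T1 = 1/T1obs + ln(cos α)/TR for flip angle α and repetition time TR.
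4. I will titrate a mock sample to find the acid dose that gives pH 7.4, and check that the resulting salt level suits the cells.
5. I will add that acid at the magnet, mix thoroughly, and deliver to the cells just before acquiring. This needs rehearsal, since a few seconds of shaking in the stray field can cost most of the signal, while incomplete mixing gives two peaks that I might mistake for metabolism.

The support for all this comes from one polarizer, and other labs have had mixed outcomes. I will compare neutral and alkaline shots on our own route before using any animals.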